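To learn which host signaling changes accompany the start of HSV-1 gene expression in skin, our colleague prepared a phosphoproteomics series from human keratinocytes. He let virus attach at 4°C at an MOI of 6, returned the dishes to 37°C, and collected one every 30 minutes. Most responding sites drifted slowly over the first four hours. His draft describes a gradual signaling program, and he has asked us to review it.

Only entry was coordinated in these dishes. Expression onset still scatters, apparently through differences within nuclei, so abrupt switches could average into slow drifts. We recommend repeating with a fast transfer from cold binding to a sustained 39°C, the change most likely to tighten timing, and an MOI of roughly 20. Keratinocytes need a pilot comparing native gene onset at both temperatures, as the evidence chiefly concerns a heat-responsive Vero cell reporter. Heated mocks must accompany every collection. If his question depends on signaling at normal temperature, he should retain 37°C and acknowledge the blurring.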